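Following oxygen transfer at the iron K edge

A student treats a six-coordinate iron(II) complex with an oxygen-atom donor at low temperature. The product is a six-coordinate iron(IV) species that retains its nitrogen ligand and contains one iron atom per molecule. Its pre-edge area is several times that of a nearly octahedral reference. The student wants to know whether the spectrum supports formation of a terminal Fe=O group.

It does. A large area is ambiguous in diiron compounds, where uneven oxo bridges can produce as much 3d–4p mixing as a terminal oxo, and Fe–Fe distances and Mössbauer equivalence must decide. This product has only one iron, so no such bridged core is possible.

Apply the ordinary comparison. Normalize both spectra to the edge jump, subtract the rising edge in the same way, and integrate the pre-edge peaks. Report the severalfold increase as support for a short terminal Fe=O bond, the expected source of strong asymmetry in this reaction.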